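Can repeating a measurement make up for a badly placed cutoff? Consider an HIV antibody whose inhibition of many strains levels off near one third. If activity is defined as 50% inhibition, every replicate calls those strains resistant. Only a lower criterion, shown to exceed background, reveals how broadly the antibody acts.

Whenever a class of real signals lies below the bar, replication just makes the undercount more precise.

**Exercise**

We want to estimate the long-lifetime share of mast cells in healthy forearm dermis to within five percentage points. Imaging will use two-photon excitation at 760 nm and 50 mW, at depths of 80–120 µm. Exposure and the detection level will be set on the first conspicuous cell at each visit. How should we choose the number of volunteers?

**Solution**

A conspicuous cell sets the bar here, so weaker ones may go unrecorded in every volunteer, just as partial inhibition does in every replicate. Experience with unsensitized cultures would suggest that the short-lifetime cells are at risk. Living skin reverses that order, for no known reason: short-lifetime cells are about 2.5 to 2.7 times brighter. A large sample could therefore give a narrow interval around too low a long-lifetime share.

Fix detection before calculating sample size. In a pilot at matched depths and constant, safe power, set the threshold to admit the dim, long-lifetime cells. Scale exposure by the photons required over the photons that they supply. Rescan some fields for longer at a lower threshold, where the share should hold steady if detection is adequate. Then calculate volunteer numbers from the between-person variation obtained with those settings.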